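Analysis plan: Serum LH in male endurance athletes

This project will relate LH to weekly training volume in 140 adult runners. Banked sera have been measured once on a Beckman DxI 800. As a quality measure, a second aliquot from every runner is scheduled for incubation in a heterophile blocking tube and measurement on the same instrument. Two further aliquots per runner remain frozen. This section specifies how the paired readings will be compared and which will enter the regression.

Untreated LH will be the primary outcome, and blocked readings will never replace it as corrected values. On this assay, blocking can leave most sera almost unchanged while falsely multiplying a minority by 2 to 40. A few such values could dominate the regression. The frequency in healthy men is unknown, so several interference-free controls will be treated alongside the samples.

The reserve aliquots will be measured on a Roche Cobas, one treated and one untreated. For each platform, we will display treated/untreated ratios on a logarithmic axis and tabulate the median, extremes, and percentages doubled or halved. Changes exceeding 2.8 times the replicate coefficient of variation will be reviewed individually, even if a Wilcoxon signed-rank test is nonsignificant.

Increases seen only on Beckman will be classed as probable tube artifacts. Decreases that bring Beckman into line with Roche, after allowing for the bias between untreated pairs, will be classed as probable interference. Runners with discordant untreated results will be investigated regardless of blocking, and the regression will be repeated without them.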